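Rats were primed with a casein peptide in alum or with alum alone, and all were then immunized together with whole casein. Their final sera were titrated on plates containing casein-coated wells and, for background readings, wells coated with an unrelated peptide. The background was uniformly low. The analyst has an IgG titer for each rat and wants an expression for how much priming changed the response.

First establish what the comparison animals received. An injected unrelated peptide can suppress later antibody responses, inflating the apparent benefit of priming. Here that peptide touched only the plates, so no suppression term enters.

Let A be the expected log10 titer after alum and casein, and let p be the priming effect. Comparison rats scatter around A, and primed rats scatter around T = A + p. Subtracting gives p = T − A. Estimate this from the group means with an ordinary two-sample t interval, and report the fold change as 10^p.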